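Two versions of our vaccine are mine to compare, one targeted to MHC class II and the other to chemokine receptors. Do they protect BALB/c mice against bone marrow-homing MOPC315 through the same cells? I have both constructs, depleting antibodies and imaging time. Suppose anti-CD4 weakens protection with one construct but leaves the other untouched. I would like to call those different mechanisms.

The natural first move is to compare depletion with isotype for each vaccine. But anti-CD4 apparently restrains this myeloma in vaccinated BALB/c mice, so "untouched" could conceal a real loss of protection. Both constructs might use CD4 cells.

I'll run challenged, unvaccinated mice alongside, on identically scheduled anti-CD4 or isotype. If the antibody slows their tumors, I'll try giving naive mice each vaccine's donor T cells, with or without CD4 cells, before an antibody-free challenge, piloting it for feasibility. I'm withholding "different mechanisms" until I've excluded that cancellation.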